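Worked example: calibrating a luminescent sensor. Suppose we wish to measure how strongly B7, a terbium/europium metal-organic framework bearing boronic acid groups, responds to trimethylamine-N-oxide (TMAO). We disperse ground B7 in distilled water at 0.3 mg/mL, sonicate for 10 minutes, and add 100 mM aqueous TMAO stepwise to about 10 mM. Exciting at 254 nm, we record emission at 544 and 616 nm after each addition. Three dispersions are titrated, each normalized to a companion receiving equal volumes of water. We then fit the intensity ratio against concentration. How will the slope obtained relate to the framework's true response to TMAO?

In this framework, the aromatic linker absorbs ultraviolet light and passes the energy to the lanthanides. Terbium emits at 544 nm and europium at 616 nm. An analyte interacting with the boronic acid groups can alter how energy reaches the two metals, changing their intensity ratio. Factors that scale both bands equally, such as lamp brightness or the number of particles in the beam, cancel.

Before assigning the slope to that interaction, we should ask whether 10 mM TMAO could simply be filtering the light. It would need to absorb appreciably at 254 nm, or to absorb one emission band more than the other. TMAO is a small, saturated amine oxide with no conjugated system. It absorbs negligibly at 254 nm at these concentrations and is colourless, so it transmits both green and red emission. Even a slight loss of excitation light would dim both bands together and leave their ratio essentially unchanged. No inner filter correction is needed.

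Reaching 10 mM increases the volume by about 11%, but the companion dispersions receive the same dilution, and normalizing to them also removes any drift from time spent in water. The three titrations give an estimate of repeatability.

The slope over the linear part of the curve therefore estimates B7's true response to TMAO under these conditions, within experimental error. We report it as the change in normalized intensity ratio per millimolar TMAO, with the spread among the three titrations.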